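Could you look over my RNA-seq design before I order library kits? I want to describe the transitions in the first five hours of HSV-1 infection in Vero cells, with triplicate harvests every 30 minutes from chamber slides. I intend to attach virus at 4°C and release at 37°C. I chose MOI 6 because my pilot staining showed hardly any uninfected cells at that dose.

Release at 39°C instead, and raise the MOI to about 20. Under your present conditions, the central half of the cells would take roughly an hour to switch on, so neighboring libraries would contain overlapping stages. Cold attachment coordinates entry, but much of the scatter seems to develop later, within the nucleus.

Temperature is your strongest lever. After an hour at 4°C with rocking every 15 minutes, give one cold PBS wash. Add one volume of ice-cold medium to guard against overheating, then immediately four volumes at 42°C. Count from that moment and keep the slides at 39°C. Use a separate slide per harvest so the others never cool, and budget libraries for matching 39°C mocks, because the host responds to heat.

Your staining establishes only that cells become infected. More virus also shortens the typical cell's lag behind the first responders.

Before sequencing, confirm in single cells that a native viral gene starts more uniformly at 39°C. The evidence mostly involves a heat-responsive promoter and is thinner beyond early expression.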